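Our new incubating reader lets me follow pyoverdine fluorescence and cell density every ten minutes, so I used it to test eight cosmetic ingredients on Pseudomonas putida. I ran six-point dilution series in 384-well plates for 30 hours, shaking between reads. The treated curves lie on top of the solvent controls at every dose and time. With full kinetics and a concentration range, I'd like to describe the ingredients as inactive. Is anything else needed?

Yes, retest them in flasks. All your doses and time points share one vessel type. Small wells can be oxygen-limited despite shaking, which may suppress pyoverdine in the controls and hide a substantial inhibition throughout the run.

Put 5 mL of your medium in 50 mL Erlenmeyers and shake at about 180 rpm. Test all eight ingredients at the highest dose that gave normal growth. Repeat the plate alongside, keeping inoculum, medium, solvent and temperature alike. Each format needs solvent controls and at least three biological replicates.

Harvest at comparable growth phases and read all supernatants with the same fluorescence settings. Subtract ingredient-only blanks, divide by density, and calculate R = treated/control within each format, with confidence intervals. Also check whether plate controls produce less than flask controls, which would suggest that the wells are limiting.

If both intervals exclude a meaningful change, report no substantial effect under those conditions. If only flasks respond, report both outcomes and move your dilution series into flasks. How often plates miss effects in P. putida is unknown, so for now limit your claim to 384-well cultures.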